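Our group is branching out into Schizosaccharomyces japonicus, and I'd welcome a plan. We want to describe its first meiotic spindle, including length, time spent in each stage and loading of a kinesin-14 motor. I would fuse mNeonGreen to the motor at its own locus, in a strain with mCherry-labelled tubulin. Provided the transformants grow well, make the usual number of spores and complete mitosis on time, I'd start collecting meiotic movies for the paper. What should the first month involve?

Spend it finding out whether the fusion changes meiosis. In the related yeast S. pombe, putting 3×GFP on the kinesin-14 Pkl1 draws out meiosis I metaphase and leaves its spindle shorter, while growth, spore counts and mitotic spindle dynamics look normal. You have a different species and tag, so that outcome can't be assumed. Were something similar to happen, though, your checks would pass and you would publish the construct's behaviour as a species trait.

1. Keep the parent with labelled tubulin and an untagged motor. Mate it and the fusion strain on the exact medium intended for the paper. This control matters more than anything else here.

2. Film about 20 zygotes of each under identical temperature and illumination. Stacks every minute for 180–240 minutes at 25°C work in S. pombe. Start there and adjust until you resolve every stage in your species.

3. Plot spindle length against time for each cell. Compare the strains for length and duration during assembly, then metaphase, then anaphase elongation. Look for departures in either direction, since in S. pombe another motor fusion, Klp2-GFP, makes the meiosis I metaphase spindle longer.

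4. Inspect the images for collapse and for microtubules sticking out of the spindle. Do the same for mitotic cells on that medium, to tell medium effects from meiotic ones. If you need to catch defects affecting one cell in ten, score around 100 per strain.

5. Measure motor loading at a defined point within a stage that matches the parent. On sum projections, subtract background and divide integrated green signal by integrated tubulin signal. Report this as loading of the tagged protein.

If both strains show something unexpected, consider the medium, the tubulin marker and whether it is normal for japonicus meiosis. If only the fusion does, limit its use to matching stages, or try another tag and repeat the comparison. If both look normal and agree, start collecting for the paper.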